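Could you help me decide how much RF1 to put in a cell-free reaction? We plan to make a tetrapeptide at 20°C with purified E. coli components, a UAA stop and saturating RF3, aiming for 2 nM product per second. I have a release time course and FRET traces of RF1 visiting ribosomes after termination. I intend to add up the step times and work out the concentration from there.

Traces like yours come from RF1 rebinding, which skips a long pause in first termination. At 20°C, ribosomes making such short peptides wait about 30 s between RF1 binding and rotation, although release takes only half a second. Your sum would leave you short of RF1, and extra RF3 won't compensate.

Start with tetrapeptidyl-tRNA complexes at 20°C and time from the first RF1 arrival to rotation. Add RF1's departure time, then multiply by your target production rate. For a cycle near 30 s, supply enough active RF1 to cover roughly 60 nM tied up on ribosomes, plus a free surplus.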